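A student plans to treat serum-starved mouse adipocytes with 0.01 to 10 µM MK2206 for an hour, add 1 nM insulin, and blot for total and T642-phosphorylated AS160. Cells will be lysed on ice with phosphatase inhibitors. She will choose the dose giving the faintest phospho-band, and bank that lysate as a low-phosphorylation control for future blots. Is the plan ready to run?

Loss of phosphate during extraction is the familiar concern, but cold lysis with inhibitors covers it.

The plan does resemble those that judge an outcome by an earlier marker, and so overrate it. Pancreatic organoids, for example, can shed duct markers on cue while their digestive enzyme genes lag. Likewise, AS160 phosphorylation can persist after MK2206 has abolished Glut4 translocation, making a blank band an excessive target. That unexplained gap is not seen everywhere, so someone studying transport should check it, dosing by translocation and confirming rescue with resistant Akt2-W80A.

The error, however, requires a marker standing in for something else. This student wants lysate with little phospho-T642, and that is exactly what she measures. She should run the titration as written, and bank the lysate with the lowest ratio of phosphorylated to total AS160.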